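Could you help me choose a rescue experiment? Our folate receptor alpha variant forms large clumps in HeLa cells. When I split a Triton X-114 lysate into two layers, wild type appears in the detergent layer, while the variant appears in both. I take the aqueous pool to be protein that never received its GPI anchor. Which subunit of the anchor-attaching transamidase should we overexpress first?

Most people would start cloning subunits, but there may be no attachment defect to rescue. Clumped protein can remain aqueous despite carrying an anchor.

First give whole lysate 45 minutes in 3 M guanidine hydrochloride. Dilute to about 0.5 M with Triton X-114 buffer and partition. Phospholipase C (PIPLC) can fail at that concentration, so keep only the detergent layer and dilute it twelvefold before digesting and repartitioning, alongside an enzyme-free control. If your aqueous pool moves into detergent upon denaturation and PIPLC then removes it, reconsider the rescue.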